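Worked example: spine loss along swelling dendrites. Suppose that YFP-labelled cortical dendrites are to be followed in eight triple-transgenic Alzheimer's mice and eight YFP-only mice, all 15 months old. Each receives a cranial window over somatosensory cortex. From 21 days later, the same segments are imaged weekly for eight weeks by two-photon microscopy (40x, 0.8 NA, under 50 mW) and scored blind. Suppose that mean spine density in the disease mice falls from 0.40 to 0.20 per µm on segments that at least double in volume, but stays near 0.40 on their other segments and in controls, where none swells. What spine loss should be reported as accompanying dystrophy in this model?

The obvious reading is that dystrophic segments lose half their spines, since density falls from 0.40 to 0.20 per µm while it holds steady elsewhere.

That reading would fail if the procedure had produced the swellings, and both window surgery and excessive laser exposure can make dendrites bead and shed spines. Such injury should also appear in the YFP-only mice, however, which are the same age and have the same windows and imaging schedule. None of their segments swells, and their spine density is stable. The non-swelling segments in the disease mice also keep their spines through the same sessions, which argues against general fragility under the microscope. Three weeks of recovery allows most acute surgical inflammation to settle, and weekly imaging below 50 mW is a modest exposure.

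Procedural injury is therefore an unlikely explanation, and the first reading holds. Report a loss of about 50%, or 0.20 spines per µm, over eight weeks on segments that at least double in volume, with no appreciable loss on other segments or in controls.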